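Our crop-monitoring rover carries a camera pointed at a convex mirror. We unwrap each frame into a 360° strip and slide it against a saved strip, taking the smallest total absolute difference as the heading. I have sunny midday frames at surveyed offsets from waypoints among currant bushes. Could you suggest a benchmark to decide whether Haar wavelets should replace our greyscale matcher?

Add a third contender: your existing matcher with the sky set to zero in both saved and live strips. Bushes against bright sky produce huge differences, so the rover probably aligns the closest outlines, which move most as it drifts. Haar details erase uniform sky automatically, and could win for that reason alone.

Pick a sky threshold from your histogram, check that it spares sunlit soil, and leave the remaining intensities untouched. Make sure zeroing actually lowers contrast at the skyline.

Run all three at 0.5, 1, 2 and 4°/px, using first-level vertical detail magnitudes for Haar. Score each by the sideways offset at which 10% of waypoints give errors above 22.5°. Repeat with 5° and 10° of pitch and roll, and with an obstruction.

Switch only if wavelets beat the masked pixels under conditions the rover will meet. At 1°/px, masking alone can put pixels ahead. On level ground, expect any wavelet advantage near 0.5°/px, provided your mirror resolves that much distant detail. These expectations come from simulation, so let your own frames decide.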